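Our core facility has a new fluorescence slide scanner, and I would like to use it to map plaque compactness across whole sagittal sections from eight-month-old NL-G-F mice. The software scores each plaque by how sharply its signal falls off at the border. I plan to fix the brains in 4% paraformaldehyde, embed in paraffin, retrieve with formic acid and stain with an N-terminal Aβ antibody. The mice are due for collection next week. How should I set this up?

Change the fixative before tuning the scanner. In these mice, paraformaldehyde followed by formic acid can blur plaques, although human plaques tolerate similar handling, and your software would score that blur as low compactness. Perfuse with PBS and immerse the brains immediately in Bouin's fluid for one day, which gives solid plaques. Then embed, retrieve and stain as planned. The evidence is qualitative, so put one hemisphere from a few mice in paraformaldehyde and scan both halves at identical settings. Any softness that depends on the fixative should not be mapped as biology.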